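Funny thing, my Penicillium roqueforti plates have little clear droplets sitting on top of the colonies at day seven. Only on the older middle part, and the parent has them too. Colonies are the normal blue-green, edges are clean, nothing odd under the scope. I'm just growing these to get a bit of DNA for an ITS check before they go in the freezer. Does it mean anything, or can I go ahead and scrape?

Go ahead and scrape. Those droplets are exudate, also called guttation, which Penicillium colonies commonly produce over their older parts. It's mostly water with some secreted proteins and metabolites, and the amount varies with medium, age and humidity. With the parent doing the same, normal colour and clean edges, there's nothing to suggest a problem, and it won't affect your ITS result.

A few things will make the prep and freezing go smoothly:

- Make the freezer stocks first, while the plates are untouched. Day seven is a good age for conidia. Harvest them from part of the colony in sterile 0.05% Tween 80, add glycerol to a final 15 to 25%, and put at least two vials at −80 °C.
- For DNA, take the young white margin, because it lyses more easily and carries less of the pigment that can inhibit PCR. A piece the size of a match head is plenty, with as little agar as possible.
- Bead beat or grind it before your usual extraction, since boiling alone is unreliable for Penicillium.
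- Use ITS1 or ITS1F with ITS4, anneal at about 55 °C for 30 to 35 cycles, and expect a band of roughly 600 bp. If you get nothing, try the template diluted 1:10 and 1:100 before extracting again.

The dry spores travel easily, so open one plate at a time in a biosafety cabinet, away from where you set up PCRs.

ITS is fine for checking that you have the expected fungus, but it offers little resolution among close relatives such as P. carneum and P. paneum, and it won't distinguish your strains from their parent. If you need a firm species identification, sequence beta-tubulin (benA) from the same DNA using Bt2a and Bt2b.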